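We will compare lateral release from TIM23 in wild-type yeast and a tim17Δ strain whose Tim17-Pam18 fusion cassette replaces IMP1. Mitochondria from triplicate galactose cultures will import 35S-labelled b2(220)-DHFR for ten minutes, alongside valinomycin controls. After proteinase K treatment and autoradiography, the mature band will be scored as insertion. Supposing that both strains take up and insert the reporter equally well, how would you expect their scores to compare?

Let's follow the label from the precursor to the band we count. The reporter crosses the outer membrane and engages TIM23, and the membrane potential drives its presequence into the matrix. Anything left outside is digested by proteinase K, while valinomycin shows us how much signal is independent of the potential. The matrix processing peptidase then removes the first part of the presequence, giving the intermediate form.

Next, the sorting signal stops transfer and moves sideways into the inner membrane. Some molecules could slip into the matrix instead, but we are supposing equal uptake and insertion. At this point, both strains have the same amount of anchored intermediate, facing the intermembrane space.

To become mature, that intermediate needs a second cut, made by the Imp1 subunit of the inner membrane peptidase. Our cassette has replaced IMP1. Could Imp2 cover for it? It would have to process this substrate nearly as fast as Imp1, but the two have different specificities, and cytochrome b2 depends on Imp1. We should expect essentially complete loss of this cleavage.

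The label therefore stays in the intermediate. The intact outer membrane protects it from proteinase K, so it reaches the gel, but it runs above the mature band and we leave it out of the score. The valinomycin controls will look fine throughout.

We should expect a clear mature band in wild type and a score near zero in the fusion strain, with intermediate accumulating, despite equal insertion. Adding the two bands together would measure import but would not establish lateral release, because matrix-localised intermediate would also count. We should move the cassette to a neutral locus or restore IMP1, which also removes the respiratory defect caused by failed Cox2 processing, and then compare mature bands.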